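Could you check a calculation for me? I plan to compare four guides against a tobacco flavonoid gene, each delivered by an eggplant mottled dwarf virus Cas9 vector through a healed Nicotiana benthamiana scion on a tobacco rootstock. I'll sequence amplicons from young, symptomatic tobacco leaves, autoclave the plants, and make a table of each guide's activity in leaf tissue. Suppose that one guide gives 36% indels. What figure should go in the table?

Enter 36%. A correction is needed when leaf editing by this vector is used to forecast edited plants from tissue culture, because regenerants come out edited at about half the leaf rate. Your experiment ends with the leaves, and sequencing measures their editing directly. Halving would simply understate the guide's activity.

Keep your grafts as planned, sample leaves of similar age at the same time after inoculation, and include replicate plants and an uninoculated control. Divide indel reads by total aligned reads, report the values as leaf indel frequencies, and rank the four guides on those.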